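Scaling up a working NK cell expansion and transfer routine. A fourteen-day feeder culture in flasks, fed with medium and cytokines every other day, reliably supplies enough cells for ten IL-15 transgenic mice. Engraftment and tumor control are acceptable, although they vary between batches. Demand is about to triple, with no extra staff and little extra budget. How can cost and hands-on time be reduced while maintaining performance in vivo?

I'd move the expansion into gas-permeable vessels such as G-Rex, keeping your feeders, medium and fourteen-day schedule. The deep medium reservoir cuts feeding to two or three visits per run, which is where most of your labor goes.

As a starting point, a G-Rex 6M well holds 100 mL and can yield roughly 200 to 300 million cells. Seed about 0.5 to 1 million NK cells per well at your usual feeder ratio, replenish cytokine every three to four days, and exchange about three quarters of the medium around days 7 and 11. Keep any day 7 restimulation, splitting if needed, and use a glucose meter to judge when to feed. Thirty mice at ten million cells each should need only two or three wells per dose, including a margin.

The vessels cost more than flasks, so compare cost per mouse dosed. If they're too expensive, try gas-permeable bags, or larger flask volumes fed Monday, Wednesday and Friday. Either way, irradiate and freeze one large feeder batch in single-use aliquots, confirm that it doesn't proliferate, and buy serum and cytokine in single bulk lots.

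Donor differences are probably behind much of your variability. Screen a few donors, then bank starting cells from the best two or three, ideally from leukopaks. Keep injecting fresh cells, because expanded NK cells often lose potency and persistence after thawing. Set simple release criteria, such as viability above 85%, NK purity above 90%, minimal T cells and killing within your historical range. If a donor's cells cause weight loss within 48 hours of transfer, try washing them and culturing without cytokines for the final two to four days to lower their activation, checking that yield and tumor control hold.

Before switching, split one donor between the old and new methods and compare blood NK counts at days 7 and 14 and tumor control, with about five mice per arm plus untreated controls. That will only reveal large losses, so keep tracking subsequent batches. Add a half-dose arm too, since IL-15 transgenics may support equal control with fewer cells, which would be your cheapest gain in capacity.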